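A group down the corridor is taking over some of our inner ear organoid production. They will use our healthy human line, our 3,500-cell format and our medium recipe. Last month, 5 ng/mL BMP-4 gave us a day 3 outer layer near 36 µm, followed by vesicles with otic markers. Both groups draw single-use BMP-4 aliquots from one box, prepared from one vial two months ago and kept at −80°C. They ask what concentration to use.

Start from what the cells experience. The signal is roughly the concentration added multiplied by the activity per nanogram of that preparation. To reproduce a signal, the new concentration must therefore equal the old concentration multiplied by the ratio of old activity to new activity.

When the lot or supplier changes, that ratio is unknown and can reportedly reach sixteen. One then lets the tissue reveal the dose, testing 0 to 20 ng/mL and selecting the day 3 outer epithelium nearest 36 µm, with an SD of about 6 µm.

Here, both groups take their aliquots from the same vial's contents. The protein has been stored properly and is well within its six months, so the ratio is effectively one. The line and format are also unchanged, which leaves no reason to expect that the cells need a different signal. The answer is 5 ng/mL, and they can begin without a new titration.

Experience with the thickness target differs among laboratories, so they should check their cultures with the usual otic staining around day 21.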